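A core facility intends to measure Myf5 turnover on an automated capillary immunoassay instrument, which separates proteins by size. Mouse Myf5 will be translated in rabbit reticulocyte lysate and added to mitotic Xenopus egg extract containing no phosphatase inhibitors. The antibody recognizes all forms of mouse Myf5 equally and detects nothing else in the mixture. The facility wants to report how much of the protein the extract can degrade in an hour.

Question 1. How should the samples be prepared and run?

Answer 1. Dephosphorylate part of the translation before it meets the extract, and assay it beside untreated and mock-treated material. Divide one translation into three. Leave the first portion alone. Incubate the second with agarose-bound alkaline phosphatase for 30 minutes at 37°C, using enough to collapse Myf5 to its fastest-migrating form. Give the third the same incubation with plain beads. Pass all three through desalting spin columns equilibrated in 20 mM Tris-HCl, pH 7.5. Add 2 µL of each to 18 µL of the same extract at 25°C, and sample from time zero through one hour.

Question 2. Why would accurate readings of the untreated translation be insufficient?

Answer 2. Myf5 leaves reticulocyte lysate already phosphorylated. In mitotic Xenopus egg extract, it reaches a stable, hyperphosphorylated form sooner than phosphatase-treated Myf5 does, and it is degraded less completely. A head start from phosphates added during translation is the likely explanation, although carried-over lysate kinases could also be responsible. The difference develops in the reaction tube, so replacing a slab gel with a capillary does nothing to remove it. The instrument would faithfully record a loss that understates what the extract can degrade.

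Question 3. How should the traces be turned into a result?

Answer 3. Add the areas of all Myf5 peaks at each time, because protein that has shifted to a slower peak is still present. Divide by the total for that portion at time zero. Compare final levels as well as rates, and repeat the experiment, since lysates and extracts vary. If all three portions agree, use untreated substrate. If the mock departs from the untreated portion, heat or handling contributes, so judge the phosphatase effect against the mock. If only the phosphatase portion differs, report both the treated and the untreated values.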